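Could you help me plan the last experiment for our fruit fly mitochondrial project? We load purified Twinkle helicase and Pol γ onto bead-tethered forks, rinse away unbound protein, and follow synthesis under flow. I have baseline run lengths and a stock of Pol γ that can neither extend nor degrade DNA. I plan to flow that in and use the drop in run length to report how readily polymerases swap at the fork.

A swapping rate taken from that drop could be too low, or even negative. Inactive Pol γ might bind and steady Twinkle while leaving the working polymerase in place, which would lengthen runs. This is only a possibility for your proteins, so test it.

Measure uninterrupted runs with buffer, active enzyme and inactive enzyme, matching the two concentrations. Shorter runs with inactive than active enzyme suggest displacement. Equal lengthening suggests stabilization that needs no catalysis. Neither pattern excludes replacement after the resident leaves by itself, since that cannot shorten a run that has already ended.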